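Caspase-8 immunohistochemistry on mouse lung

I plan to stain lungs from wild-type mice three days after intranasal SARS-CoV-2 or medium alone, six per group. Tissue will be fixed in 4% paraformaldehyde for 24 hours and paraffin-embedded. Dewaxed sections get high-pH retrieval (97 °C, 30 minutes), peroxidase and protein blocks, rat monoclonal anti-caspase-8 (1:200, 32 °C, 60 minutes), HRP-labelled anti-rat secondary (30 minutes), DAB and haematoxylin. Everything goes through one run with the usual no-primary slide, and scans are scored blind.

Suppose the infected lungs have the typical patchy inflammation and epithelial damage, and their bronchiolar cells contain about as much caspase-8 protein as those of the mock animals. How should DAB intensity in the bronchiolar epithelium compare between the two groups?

I start from what DAB reports, which is peroxidase activity wherever it sits on the section. If bronchiolar caspase-8 is unchanged, what else could make the infected epithelium browner?

My first thought is non-specific binding in damaged tissue. Inflamed lung leaks plasma, an anti-rat secondary can cross-react with mouse IgG unless it is adsorbed, and dead cells can hold either antibody. To shift the comparison, though, that background would have to cover a good share of the bronchiolar lining at a strength approaching the specific signal. I would expect it mainly in exudate, luminal debris and scattered dying cells, which are distinguishable from attached epithelium. The monoclonal could conceivably recognise an infection-induced protein in intact cells, which a no-primary slide would miss, but nothing here points to that.

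Then I think about the infiltrate. Neutrophils and red cells bring their own peroxidase activity, and leukocytes contain real caspase-8. Processing, 30 minutes at 97 °C and the peroxidase block should remove nearly all the endogenous activity. The leukocytes may make the whole section browner, but most lie around the airways or in the alveoli, so they should add little to an epithelial score. The no-primary slide will tell me most if it comes from an inflamed lung.

Could damage hide signal instead? Shedding would lower the total DAB per airway, but it should scarcely alter intensity in the remaining cells, which share the same fixation, retrieval and development as the mock tissue.

So I expect bronchiolar DAB intensity to be about the same in infected and mock lungs, with overlapping scores. The infected sections may show stained infiltrates and some dark debris, but intensity scored over intact epithelium should reflect the similar caspase-8 content.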